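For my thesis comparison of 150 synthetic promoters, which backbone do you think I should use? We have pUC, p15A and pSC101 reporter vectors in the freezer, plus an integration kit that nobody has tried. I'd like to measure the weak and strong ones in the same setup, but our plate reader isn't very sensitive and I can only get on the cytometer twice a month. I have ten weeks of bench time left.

I'd use p15A. At roughly 10 to 15 copies per cell, it gives you the best chance of seeing weak promoters without the strong ones overloading the cells. pUC is brighter, but its variable copy number and burden would compress the top of your ranking and select for mutants. pSC101 is gentler but may leave your weak promoters below the reader's limit, and I wouldn't spend any of ten weeks establishing an integration kit for 150 constructs.

Use the first two weeks for a pilot with about six promoters spanning the expected range, a promoterless control and a reference such as J23101. Build them in both p15A and pSC101, and measure on both instruments. Include your strongest designs and count colonies, since near-consensus promoters can be lost during cloning even in p15A. Stay with p15A unless the strongest give far fewer correct clones than the promoterless control, clearly slow growth or show a dark subpopulation. In that case, choose pSC101 if it does better, and rely on the cytometer for the weak end. Either way, keep all 150 in one backbone.

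To get the most from the reader, use a bright reporter such as sfGFP, black clear-bottom plates and supplemented M9, since LB has high background fluorescence. Dilute overnight cultures about 1:100 into 150 to 200 µL and measure during exponential growth. If one gain setting can't cover the range, read at two fixed gains and link them with a fluorescein dilution series. Put blanks and both controls on every plate, and report background-subtracted fluorescence per OD relative to the reference.

I'd then spend weeks three to five cloning and sequencing, and weeks six to eight measuring on three separate days, leaving two weeks for repeats. Report any designs you can't recover intact, as they may be among your strongest. The whole set fits on two 96-well plates per replicate. Book the cytometer now, and prioritize promoters near background, plus about fifteen across the range to align the two instruments.

Make glycerol stocks in plate format as soon as the clones are verified, and start each replicate from those, so that mutants of the strong promoters don't take over through passaging.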